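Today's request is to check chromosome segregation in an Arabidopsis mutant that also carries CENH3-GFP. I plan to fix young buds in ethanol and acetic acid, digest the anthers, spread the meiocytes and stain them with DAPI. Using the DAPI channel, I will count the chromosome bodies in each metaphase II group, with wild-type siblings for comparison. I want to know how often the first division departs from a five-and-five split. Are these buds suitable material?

My counts will come from DAPI binding to condensed chromosomes, each seen as a stained body. Staging would worry me if I were counting green foci, since meiocytes, tetrad spores and young microspores typically have their own green dot until the mid-uninucleate stage. With labs reporting different outcomes, I would then check nontransgenic and diploid reporter plants at identical settings, trying late uninucleate spores first.

But no green signal enters this measurement, so I have no reason to wait. I'll fix the young buds and count the meiosis II spreads as planned.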